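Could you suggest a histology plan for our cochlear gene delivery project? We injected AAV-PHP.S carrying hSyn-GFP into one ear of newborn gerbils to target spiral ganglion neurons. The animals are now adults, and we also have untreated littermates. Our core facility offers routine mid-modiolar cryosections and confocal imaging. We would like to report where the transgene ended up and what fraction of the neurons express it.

Plan to count inner hair cells as well. Despite the neuronal promoter, most of them can express GFP after neonatal injection. Thin mid-modiolar sections cross their row and catch too few to establish specificity.

Fix both cochleae in 3.7% formaldehyde for one hour and decalcify in 0.12 M EDTA for seven days. Then cut 220 µm vibratome sections perpendicular to the modiolus. For each turn, keep one showing a row of hair cells with the neurons that innervate it.

Stain for GFP, parvalbumin (neurons) and calretinin (inner hair cells and some neurons), allowing 72 hours for primaries and 48 for secondaries. Clear the sections and collect 30 µm confocal stacks. Score a hair cell positive when its GFP exceeds the mean of non-neural background plus two standard deviations.

Report total and positive neurons per ganglion volume, and hair cells per 100 µm of row. Compare with untreated littermates, because cell loss can flatter percentages. The evidence for hair cell labelling is limited to one titre, so let your own counts decide.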